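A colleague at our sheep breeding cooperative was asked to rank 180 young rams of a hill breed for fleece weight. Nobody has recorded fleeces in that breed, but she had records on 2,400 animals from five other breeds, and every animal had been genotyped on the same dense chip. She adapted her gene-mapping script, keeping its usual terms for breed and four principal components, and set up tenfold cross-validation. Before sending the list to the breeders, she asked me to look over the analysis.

Data like these arise when genotyping reaches a breed before performance recording does. All information about allele effects must then come from other breeds.

My main request is to remove the fixed breed and principal component (PC) terms. Association tests need structure correction, but here it can spoil even the order of rams within the hill breed. A breed factor usually costs some accuracy, probably because it discards breed differences that help estimate effects of alleles segregating among these rams. PCs often do little, yet occasionally cost a few tenths in correlation, plausibly because their unshrunk slopes extrapolate badly. Her random folds would hide both problems, since each tested breed also appears in training.

I recommend this revision:

1. Adjust fleece weights for age, sex and management, preserving genetic differences among breeds.
2. Build a genomic relationship matrix G covering recorded animals and candidates. Fit genomic BLUP as y = μ + u + e, with Var(u) = Gσ² and only μ fixed. Rank rams on predicted genetic value u.
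3. Withhold each recorded breed entirely, and correlate predictions with phenotypes within it. Compare specifications on mean accuracy and worst loss, switching only for consistent gains.
4. Subtract the leading PCs' contribution from G. If the rams have few remaining links to recorded animals, warn the breeders that the ranking is especially uncertain.

If she suspects breed-specific marker effects, she can multiply the marker cross-product XX′ elementwise by a Matérn correlation of distances between animals' leading PC coordinates, estimating scale and shape by restricted maximum likelihood from several starts. She should adopt this only if fit improves strongly, as judged by BIC for example, and step 3 agrees. That rule is provisional.

Findings on structure terms differ among labs, so step 3 is also her check that this advice holds in sheep.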